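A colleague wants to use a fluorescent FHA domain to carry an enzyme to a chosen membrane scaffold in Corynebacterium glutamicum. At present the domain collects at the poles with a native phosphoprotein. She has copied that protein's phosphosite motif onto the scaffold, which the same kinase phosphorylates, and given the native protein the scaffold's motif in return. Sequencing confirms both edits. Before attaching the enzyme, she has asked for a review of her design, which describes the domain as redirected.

Exchanging motifs is the customary first move, but it assumes that a few residues decide which whole protein recruits the domain. The polar protein may have a second binding surface, or may provide most of the accessible phosphothreonine. It could therefore keep recruiting, perhaps more weakly, while the scaffold attracts nothing. The word "redirected" should wait for the following work.

1. Confirm that both chimeras are phosphorylated, then image them. Otherwise, a failure of kinase recognition could be mistaken for a failure of binding.

2. Replace the relevant threonine with alanine in each protein separately, and measure which replacement removes the signal. Inspect morphology in the production medium, because defects can depend on growth conditions. Freeing the domain from the poles need not send it to the scaffold.

3. Search for what the swap left behind. Model the domain against each complete, phosphorylated parent protein. Compare interfaces and predicted aligned errors, since a non-recruiting protein can receive an equally confident model. Look beyond the motif and the canonical binding loops for contacts peculiar to the polar protein.

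4. Test the best contact from both sides, which is the most informative experiment here. Alter about two residues on the polar protein, alter the facing residues on the domain, and combine the changes. A non-recruiting FHA homolog can suggest replacements. Dimmer poles count as support only with steady phosphorylation, steady domain abundance, and no bright aggregates. Take particular care here, because aggregates also tend to collect at poles.

5. Try FHA domains that prefer other peptides. If they all choose the polar protein, suspect that its phosphosite dominates the supply.

6. In cells lacking the native phosphosite, screen domains for scaffold binding or graft the second surface along with the motif. Require dependence on the kinase and the scaffold's threonine, and repeat with the native site restored if the production strain needs it.

The support for secondary contacts is limited to predictions and localization, and neither redesign is established. She should attach the enzyme only after the fluorescent version passes these checks.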